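A pectate lyase that turns a leaf soft in one buffer may barely mark it in another. These enzymes, which digest plant cell walls, differ widely in their preferred pH. Selecting among them in a single buffer, as with any fixed test condition, can discard an excellent candidate.

Worked case

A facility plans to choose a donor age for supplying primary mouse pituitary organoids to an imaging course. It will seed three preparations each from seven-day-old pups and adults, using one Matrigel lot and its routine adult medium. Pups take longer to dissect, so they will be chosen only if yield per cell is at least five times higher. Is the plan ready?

This is another selection held under conditions that suit one entrant, leaving the other liable to perform below its best. Donor age takes the place of enzyme, and medium that of buffer. The rich adult recipe restrains neonatal organoid formation, for reasons still unproven, so the facility could reject its more productive source.

The plan needs a second medium. Alongside the routine cultures, seed every preparation at 10,000 cells per dome in supplemented serum-free base with only RSPO1, EGF, p38 inhibitor and cholera toxin. Unlike the enzymes, both candidates can share this alternative, which greatly improves neonatal yield at no detectable cost to adults. Confirm that pattern, then apply the fivefold criterion to the reduced-medium counts.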